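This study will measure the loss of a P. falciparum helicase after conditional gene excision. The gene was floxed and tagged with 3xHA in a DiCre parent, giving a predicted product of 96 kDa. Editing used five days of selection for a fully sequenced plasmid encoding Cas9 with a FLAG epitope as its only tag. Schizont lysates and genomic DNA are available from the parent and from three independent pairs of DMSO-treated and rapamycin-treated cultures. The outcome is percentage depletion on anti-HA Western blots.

**Choice of controls.** An anti-HA band of this size can be ambiguous when the editing plasmid encodes 3xHA-tagged Cas9, as many pDC2-type plasmids do. Retained Cas9 can then appear near 168 kDa, with a presumed fragment near 95 kDa, and a parental lane reveals neither. The Cas9 used here carries only FLAG, so anti-HA will not detect it or its fragments even if it persists. The untransfected parent is therefore a sufficient negative control, and the standard analysis applies.

**Procedure.**

1. We will confirm integration by PCR across both junctions, and confirm excision by PCR in each rapamycin-treated culture.
2. We will load equal parasite numbers of stage-matched parent, DMSO-treated and rapamycin-treated samples, keeping each pair on the same gel.
3. We will probe with anti-HA and with an antibody to a loading control such as aldolase, using exposures within the linear range.
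4. We will assign the band near 96 kDa to the helicase if it is present in the DMSO lane, absent from the parent, and reduced or lost after excision.
5. We will subtract local background and divide each HA signal by the loading control signal in its lane.
6. For each pair, we will calculate percentage depletion as 100 × (1 − normalised rapamycin signal / normalised DMSO signal).
7. We will report all three values and their mean, together with uncropped images.

**Interpretation.** Any signal remaining at 96 kDa above the parental background will be counted as residual helicase. If PCR still detects the intact locus, unexcised parasites are a likely source. If excision appears complete, we will consider protein made before excision and examine a later harvest. An undetectable band will be reported as below the detection limit of the blot.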